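To learn whether a process needs zinc, biologists remove the metal with the chelator TPEN. But TPEN also captures copper. Adding zinc back prevents both captures, so a successful rescue can make an effect of copper look like one of zinc.

To measure how much of honey's antibacterial action comes from peroxide, microbiologists destroy the peroxide with catalase. For reasons still unsettled, catalase also weakens another antibacterial ingredient, methylglyoxal, and peroxide can receive credit for both.

Each reagent touches a second contributor to the outcome.

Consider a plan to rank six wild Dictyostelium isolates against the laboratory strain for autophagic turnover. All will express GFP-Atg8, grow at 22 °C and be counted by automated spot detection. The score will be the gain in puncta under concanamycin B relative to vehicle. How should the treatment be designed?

This score likewise awards a reagent's whole effect to one process. Autophagy stands where zinc and peroxide stood, and reporter on aggregates or other membranes is the probable second contributor. Extra spots of that kind could promote a sluggish isolate up the ranking.

Exposure must therefore be chosen with cells that cannot form autophagosomes. Pilot each background beside a matched atg1 knockout expressing the same reporter, sampling drug and vehicle half-hourly for two hours. The earliest usable time shows impaired lysosomes and a reproducible wild-type gain. The latest comes just before the knockout starts responding. Pick one time inside every background's window, and accept incomplete inhibition to stay there.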